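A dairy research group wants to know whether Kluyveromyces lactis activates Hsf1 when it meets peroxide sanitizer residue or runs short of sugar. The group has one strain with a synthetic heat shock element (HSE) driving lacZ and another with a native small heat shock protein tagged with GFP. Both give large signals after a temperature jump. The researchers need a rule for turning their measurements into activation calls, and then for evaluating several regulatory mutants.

Both strains have been qualified only with heat, yet neither question concerns heat. To see why that matters, define fold induction for reporter r under stress s:

F(r,s) = treated signal / matched mock signal.

As a simple model, write F(r,s) = 1 + A(s) × C(r,s) + B(r,s). Here A is Hsf1 activation, C is how efficiently it becomes measured protein, and B is input from other factors.

Heat tells us nothing certain about C under another stress. In Saccharomyces cerevisiae, HSE-lacZ can register peroxide while nearly missing starvation, and tagged Hsp26 and Btn2 can show the converse. If each stress has C near zero for one type, a rule demanding both rejects both stresses. We must therefore accept either, then examine B separately. The procedure follows.

1. Put both types into every background, in separate strains, adding a second native fusion if possible. Measure β-galactosidase per milligram of protein and immunoblot GFP relative to actin.
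2. Use OD600 0.2-0.8, since higher density can raise baselines and weaken induction. Check heat with 20 minutes at 42°C after growth at 30°C, adapting these S. cerevisiae settings as needed.
3. Since C is unknown, cross all reporters with all stresses over doses and times. Include millimolar peroxide, and 0.05% versus 2% glucose for several hours, where induction may be slight. Transfer mocks identically.
4. Tabulate F and assign each stress its reproducible wild-type responders. Any one makes a candidate. A flat panel means only that activation went undetected.
5. Mutate the responding promoter's HSEs. Induction that survives points to B.
6. Assess mutants with the assigned reporter, verifying its function with a second stress. A mutation may remove the heat response itself.

Findings are mixed even among S. cerevisiae laboratories, and C combines promoter, protein and assay effects without identifying a cause. Step 3 checks which gaps, if any, exist in K. lactis.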